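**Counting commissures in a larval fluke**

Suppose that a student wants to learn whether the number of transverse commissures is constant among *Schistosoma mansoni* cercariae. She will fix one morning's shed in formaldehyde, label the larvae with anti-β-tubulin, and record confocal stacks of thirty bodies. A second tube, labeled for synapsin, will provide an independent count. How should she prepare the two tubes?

Neither tube should receive Proteinase K treatment. Just five minutes at 2 µg/mL often abolishes tubulin labeling of cercarial nerves while sparing that of the protonephridia. A slide can thus look well stained and show no commissures. The second tube would be a poor safeguard, because the treatment impairs synapsin staining too. Cleavage of the epitopes is the probable explanation, but the SDS and post-fixation that accompany the enzyme have not been excluded.

The tubulin tube needs the ordinary fixation of 20–25 minutes, with the enzyme, its SDS and the post-fixation all left out.

The synapsin tube is fixed for 2 hours in artificial pond water containing a final 4% formaldehyde, then permeabilized for 20 minutes in PBS with 1% SDS. After rinsing and blocking, it receives the monoclonal against *Drosophila* synapsin. Peroxidase-conjugated secondary (1:100) follows for 2 hours at room temperature, then a 2-hour wash and fluorescein tyramide (1:50). This detection gives better signal-to-noise than Alexa Fluor secondaries.

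The student should make both counts on undigested larvae.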